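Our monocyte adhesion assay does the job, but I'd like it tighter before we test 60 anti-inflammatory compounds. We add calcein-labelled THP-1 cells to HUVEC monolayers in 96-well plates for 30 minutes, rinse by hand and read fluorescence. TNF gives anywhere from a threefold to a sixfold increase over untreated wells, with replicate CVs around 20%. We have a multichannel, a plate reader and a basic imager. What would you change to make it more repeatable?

I'd change the hand rinse first, since uneven shear is probably your biggest source of scatter. Fill the wells with warm HBSS containing calcium and magnesium, seal without bubbles, and spin inverted at about 50 to 100 g for 5 minutes, checking on a pilot plate that the monolayer survives. Without a plate rotor, use three slow 100 µL multichannel washes against the wall, always leaving 50 µL behind.

- Read before and after washing, and report the background-subtracted fraction retained to correct for loading. Add about 50,000 THP-1 per well, remixing the reservoir often.
- Steady the fold change by using one HUVEC lot at passages 3 to 5, fully confluent, and keeping THP-1 below a million per mL.
- Use single-use TNF aliquots at about 80% of the maximal response, often 1 to 2 ng/mL for 4 to 6 hours.
- Fill edge wells with buffer, match DMSO throughout, and include six to eight wells each of untreated and TNF controls. Calculate percent inhibition per plate, since fold change magnifies baseline noise.

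Compare old and new washes on three days, aiming for CVs near 10% and Z′ around 0.5, then screen in triplicate. Wash compounds out before adding THP-1 if you want endothelial effects, and image the monolayers, because toxicity looks just like inhibition.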